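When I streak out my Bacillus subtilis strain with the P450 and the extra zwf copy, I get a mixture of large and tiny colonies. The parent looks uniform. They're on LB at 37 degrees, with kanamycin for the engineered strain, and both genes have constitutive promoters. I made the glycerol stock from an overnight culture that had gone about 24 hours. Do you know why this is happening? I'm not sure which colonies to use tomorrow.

Most likely, constitutive expression is burdening the cells, and the large colonies are mutants that have lost or inactivated part of the construct. The 24 hour culture gave them time to accumulate before freezing, and kanamycin only selects for the marker. I would favour the tiny colonies tomorrow, but verify them before trusting any results.

Pick four to six small colonies and two large ones, restreak on fresh kanamycin plates, and run colony PCR across both expression cassettes. Small colonies that keep producing large ones point strongly to ongoing escape. A normal band can hide a point mutation, so follow up with sequencing, including the promoters, or a P450 activity assay. Streak the parent on kanamycin too, to check the selection. If large colonies prove intact and active, use those.

Remake the stock from a verified clone grown at 30 °C and frozen in mid exponential phase, at an OD of about 0.5 to 0.8, in 15 to 20% glycerol. If tomorrow's experiment cannot wait, run three small colonies separately and plate each culture at harvest to see whether large variants took over.

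If the mixture keeps returning, retransform with the P450 under a xylose or IPTG inducible promoter, ideally integrated at amyE. Strains carrying each gene alone will show whether zwf needs the same treatment.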